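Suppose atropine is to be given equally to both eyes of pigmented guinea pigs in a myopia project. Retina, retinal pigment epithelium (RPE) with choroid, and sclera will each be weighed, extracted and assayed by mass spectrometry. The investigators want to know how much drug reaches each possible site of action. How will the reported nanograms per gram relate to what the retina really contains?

An assay averages everything in the tube. Let R be the true retinal concentration, P the concentration in RPE-choroid, and f the fraction of the sample's weight that is stray RPE-choroid. The measurement is

M = (1 − f)R + fP, so M/R = 1 + f(P/R − 1).

Atropine binds melanin, so P/R may be large. Setting it to 100 and f to 0.01 gives M/R of about 2. Simply dissecting more animals cannot average away an error that always points upward. We must shrink f.

In pigmented rats, a short formalin fixation brings f close to zero, so we adopt that procedure as our starting point. Any fluids are drawn after euthanasia and before enucleation. A rat eye then spends 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin, and the larger guinea pig eye needs enough to cover it fully. Remove the anterior structures and vitreous, raise the retina, pick it clean and drop any heavily pigmented pieces. Peel RPE-choroid from sclera last. Pigment remains on the sclera, so the same equation predicts high scleral readings.

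Processing adds two factors:

Reported value = E × F × M.

E is extraction recovery. To keep it high in pigmented tissue, incubate 1 µM atropine with 1 mg/mL Sepia melanin for two hours and use the solvent that recovers most from the pellet.

F is the effect of fixation, which in rat posterior segments runs from about one half to about one, depending on drug and strain. Estimate it in about three dosed guinea pigs, dividing the concentration in a fixed eye by that in its fresh fellow. Keep the posterior layers undivided so that f plays no part. Greater weight indicates swelling, while a smaller drug amount, with drug in the used formalin, indicates loss. This F describes the whole segment, leaving R approximate.

If F is near one, report the fixed retinal values as estimates. If it is clearly lower, report them together with that shortfall.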